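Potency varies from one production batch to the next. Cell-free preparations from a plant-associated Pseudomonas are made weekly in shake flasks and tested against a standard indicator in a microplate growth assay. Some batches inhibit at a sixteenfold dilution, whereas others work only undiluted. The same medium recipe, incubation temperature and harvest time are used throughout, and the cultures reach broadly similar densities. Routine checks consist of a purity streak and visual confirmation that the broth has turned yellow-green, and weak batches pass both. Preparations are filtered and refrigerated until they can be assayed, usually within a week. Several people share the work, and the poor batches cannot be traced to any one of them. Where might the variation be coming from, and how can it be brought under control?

The likeliest source is variable trace iron. The colour suggests pyoverdine, and if that is the inhibitor, stray iron both represses its production and neutralises it, with little change in growth. Even weak batches can look yellow-green.

First, assay strong and weak batches together, with and without 50 µM ferric chloride, and measure absorbance at 400 nm and fluorescence (400 nm excitation, 460 nm emission) after dilution in pH 7 buffer.

1. If potency tracks fluorescence and iron abolishes it, control iron in production. Use dedicated acid-washed or plastic flasks, ultrapure water and single ingredient lots.
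2. If the batches now perform alike, suspect the assay. Fix the indicator's growth phase and inoculum, and use one lot of low-iron assay medium.
3. If a formerly strong batch has faded, suspect storage. Compare refrigerated and frozen portions over a week, and freeze aliquots on harvest day.
4. If inhibition survives added iron, another metabolite is responsible. Standardise starter age, fill volume, closures and shaking, record harvest pH, and keep to one low-binding filter type. If variation persists, compare batches by HPLC.

Start every run from the frozen master stock, because subculturing selects regulatory mutants that can pass a purity streak. Replace the colour check with a measured threshold, and report potency against a frozen reference batch included on every plate.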